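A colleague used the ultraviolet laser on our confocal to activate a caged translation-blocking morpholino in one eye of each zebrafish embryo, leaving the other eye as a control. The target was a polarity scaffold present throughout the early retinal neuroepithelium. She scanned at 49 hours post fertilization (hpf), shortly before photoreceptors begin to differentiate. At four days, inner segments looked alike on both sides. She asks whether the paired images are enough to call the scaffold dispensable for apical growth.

They are not, because both eyes may have had plenty of scaffold when it mattered. A laser controls where the morpholino is released, but it does not hasten the loss of protein that has already been made. Release, binding to the message and protein decay can together take nearly a day. She allowed three hours, and for photoreceptor polarity proteins even ten can be too few.

She should keep the paired design and move the scan. Subtracting a lead of about 22 hours from the onset of differentiation at 52 hpf gives 30 hpf. The retina still has to form its layers then, but leftover protein will probably carry it through much of that process.

Since the exact lag is poorly established, she should try 24, 30, 36 and 42 hpf and adopt the latest time that gives a robust defect with intact layers. Some injected embryos should stay unscanned to reveal leakage, and photoreceptors should be counted on both sides. Matching eyes become informative only if staining at 52 hpf shows that the scanned eye has lost the scaffold.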